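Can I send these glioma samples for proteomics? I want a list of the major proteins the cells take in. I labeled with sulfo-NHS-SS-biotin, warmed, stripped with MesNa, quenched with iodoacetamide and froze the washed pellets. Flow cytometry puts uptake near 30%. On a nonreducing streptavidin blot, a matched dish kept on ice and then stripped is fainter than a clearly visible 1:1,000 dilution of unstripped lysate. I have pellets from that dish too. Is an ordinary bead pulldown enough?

Yes, the ordinary pulldown suits your samples.

These experiments go wrong when enough biotin survives on the cell exterior to compete with the internalized signal. Beads collect both pools, and proteins that never entered the cell end up on the cargo list. The remedy in that case is to cover the exterior biotin with free streptavidin while the cells are intact, then wash away the excess before lysis.

Your blot shows that you can skip this. The iced dish retained less than a thousandth of its label, so the residual r is below 0.001. Your uptake f is 0.30. The surface contribution, r(1 − f) / [f + r(1 − f)], is therefore below about a quarter of a percent, which is negligible for a list of major cargo.

Here is what remains to be done:

1. Extract the warmed and iced pellets for 20 minutes in cold RIPA without reducing agents.
2. Spin for 10 minutes at 18,000 × g and keep the supernatants.
3. Make a 1:4 dilution in PBS plus protease inhibitors, and incubate with streptavidin beads.
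4. Give the beads detergent and high-salt washes.
5. Release the proteins using 150 mM MesNa and 0.1% Triton X-100 in PBS. Tell the facility about the detergent so that they can remove it.
6. Have both sets digested and measured identically.
7. Do the routine subtraction of the iced sample's peptide peak areas, and treat anything barely above them as uncertain.

Stripping does not work equally well in every lab, so repeat your dilution blot and uptake measurement if you change cells or reagents. Remember also that your list will miss proteins that were degraded or had returned to the surface before you stripped.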